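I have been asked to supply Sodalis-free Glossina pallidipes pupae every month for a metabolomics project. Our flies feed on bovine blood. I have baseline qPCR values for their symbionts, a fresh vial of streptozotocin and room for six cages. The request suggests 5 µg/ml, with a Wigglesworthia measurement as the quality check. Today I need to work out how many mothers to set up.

I cannot size cages until I know that mothers keep breeding. In G. morsitans morsitans, 2.5–20 µg/ml causes ovarian atrophy and ends births after one cycle while Wigglesworthia stays normal, so that quality check would miss sterility. Feeding 0.5 µg/ml continuously from emergence spares fertility and gives cleared offspring. That is unproven for my species and blood, so I will pilot 0.25, 0.5 and 1 µg/ml beside untreated flies, counting larvae per surviving female through at least two cycles. The lowest dose giving Sodalis-negative progeny and sustained output will set my numbers.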